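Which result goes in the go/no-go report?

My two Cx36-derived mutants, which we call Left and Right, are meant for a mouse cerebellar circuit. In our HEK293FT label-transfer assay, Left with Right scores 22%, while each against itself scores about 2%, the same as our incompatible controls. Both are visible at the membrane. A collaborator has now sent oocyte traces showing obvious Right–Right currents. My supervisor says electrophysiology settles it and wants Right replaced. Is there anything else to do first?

Yes, do the electrophysiology in mammalian cells. Your two assays differ in host as well as readout, and your collaborator's currents may be perfectly real without carrying over to mice. An engineered connexin can self-couple in oocytes while staying at background in mammalian cells. Support for that is limited, and label transfer doesn't measure current, so Right still has something to prove.

Use a Cx43/Cx45 double knockout, since ordinary HEK cells are already coupled. Collect around ten pairs each for Right–Right, Left–Left, Left–Right and untransfected cells. From a holding potential of −45 mV, step one cell through −160 to +70 mV. Test junctional current at the greatest voltage difference against the untransfected pairs with corrected rank-sum tests.

Report "go" if Left–Right conducts and both self-pairings stay at baseline, provided neither mutant docks with native Cx36 or Cx43. Look at the confidence intervals too, because a nonsignificant difference can hide a relevant leak. Replace Right if it self-couples here.

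Also note in the report that docking tests cannot exclude coassembly with native Cx36 inside a neuron.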